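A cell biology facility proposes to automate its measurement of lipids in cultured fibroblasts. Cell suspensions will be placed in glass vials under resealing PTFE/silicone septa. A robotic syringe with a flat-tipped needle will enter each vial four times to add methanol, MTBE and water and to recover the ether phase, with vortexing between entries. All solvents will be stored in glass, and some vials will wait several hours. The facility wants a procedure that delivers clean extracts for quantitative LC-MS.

The significant detail is the layer of silicone in a septum that will be pierced repeatedly and vortexed with MTBE. Such septa contaminate extracts with intense polysiloxanes, however carefully the solvents are kept in glass. Punctures fracture the PTFE face and expose the silicone, although the evidence for this is only descriptive. The solvent may wash the exposed material, or siloxanes may arrive from the septum's rim or on the needle. Removing the silicone helps in each case.

Begin with the closure. Obtain plain PTFE discs with no backing, which reduce the polysiloxane peaks more than 100-fold. Septa backed with red rubber achieve only about a tenfold reduction.

Next, match the needle to the disc. A flat tip (point style 3) occasionally punches out a fragment, which can clog the syringe or drop into the sample. A narrower conical tip with a bottom opening clogs less often but still does so. Use a conical needle with a side port (point style 5), which, on qualitative evidence, works consistently.

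Then provide for the waiting time, because a pierced disc stays open. Add labeled internal standards before extraction and keep waiting vials at 4°C. Pierce a vial of solvent, weigh it, leave it for the longest wait in the schedule, and weigh it again. The difference reveals a loss that lipid-to-standard ratios can hide. If that loss matters, a shorter wait is the first thing to try.

Finally, verify the choice on the facility's own robot. Process cell-free blanks with each closure through all four entries and every vortex step, and compare the polysiloxane series, recognizable by its spacing of 74.019 Da. Low signals with both mean that the original septa may be kept. High signals with both direct attention to the solvents, other vials and LC system. A sharp fall with the discs means that the facility should adopt them, together with the side-port needle.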